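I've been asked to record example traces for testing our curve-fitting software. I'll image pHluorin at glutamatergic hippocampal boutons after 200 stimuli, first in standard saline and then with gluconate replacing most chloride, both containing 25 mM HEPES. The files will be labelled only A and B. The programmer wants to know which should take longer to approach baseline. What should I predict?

One thing gives me pause: a concentrated ingredient stays fixed while its surroundings change. Such an ingredient can start to limit a process, and its effect then gets charged to whatever was changed. Here vesicles trap HEPES, and in low chloride the pump probably stalls before overcoming it. Gluconate with this much HEPES leaves a plateau that less HEPES, or methanesulfonate, would remove. Matching the buffer wouldn't justify saying that full acidification needs chloride.

But nobody is assigning a cause. The programmer wants the order of two anonymous traces. Low chloride slows acidification whatever the HEPES level, and a plateau only keeps that same trace up longer, so it can't reverse the order.

I'll use both salines as written, normalise each trace to the end of stimulation, and say that the gluconate trace will lag and should level off above baseline.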